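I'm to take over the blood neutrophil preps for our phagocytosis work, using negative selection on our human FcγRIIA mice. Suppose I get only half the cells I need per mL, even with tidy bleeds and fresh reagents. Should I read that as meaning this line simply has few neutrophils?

I can't tell from yield alone. These mice can yield far more after platelet depletion, perhaps because platelet-bound neutrophils otherwise get discarded, perhaps because circulating counts rise. The evidence is slim, so I'll count Ly6G-positive cells and their CD41-positive fraction on both sides of selection. Poor recovery with rare starting aggregates means troubleshooting the prep. If they're common, I'll try about 2 µg/g intravenous anti-GPIbα the day before, confirm over 90% depletion, and watch for bleeding, shock and thrombosis. I'll keep it if yield beats isotype controls with activation and phagocytosis unchanged.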